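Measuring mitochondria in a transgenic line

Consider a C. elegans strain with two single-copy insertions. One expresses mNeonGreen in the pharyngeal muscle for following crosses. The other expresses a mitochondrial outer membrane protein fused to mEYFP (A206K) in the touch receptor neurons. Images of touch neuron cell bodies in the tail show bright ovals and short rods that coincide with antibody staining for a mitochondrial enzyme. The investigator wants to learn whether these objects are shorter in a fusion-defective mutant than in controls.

Before measuring bright objects, establish which fluorophore produces them. Concern is warranted when mNeonGreen is expressed within the neurons being examined. Despite behaving as a monomer in vitro, it can assemble into poorly mobile bodies that resemble organelles. Overexpression makes them prominent, but single-copy expression does not abolish them, and relocating the tag is no guarantee either. Such images are validated by expressing the tag alone under matched conditions and by substituting monomeric EYFP.

In this strain, mNeonGreen is confined to the pharynx, at the opposite end of the animal from the imaged cells. It cannot supply the objects seen in the tail. Those are labelled with monomeric EYFP, which remains dispersed in neurons when expressed alone, and the antibody independently identifies them as mitochondria.

The standard analysis is therefore appropriate. Collect unsaturated stacks from age-matched animals at fixed settings, segment the mitochondria with one rule for both genotypes, and measure the length of each. Calculate a mean for every worm and compare those means between mutant and control.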